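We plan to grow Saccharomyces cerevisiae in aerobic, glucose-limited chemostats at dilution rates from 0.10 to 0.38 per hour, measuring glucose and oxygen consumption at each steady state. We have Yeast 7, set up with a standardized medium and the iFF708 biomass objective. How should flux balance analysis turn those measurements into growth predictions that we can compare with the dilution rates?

At steady state, growth equals dilution rate. Faster cultures ferment, so their glucose-to-oxygen ratio rises and yield falls. A glucose constraint alone predicts a straight line, so oxygen must be constrained too.

Yet uptake bounds govern only what enters the cell. Inside this Yeast 7 setup, the optimizer can still run a high-flux loop through mitochondrial aspartate transport, inflating growth at high ratios. Changing ATP maintenance leaves that route available, so the route needs its own constraint.

Therefore set r_1117 to (0, 0), apply both measured uptakes, and maximize growth at every dilution rate.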